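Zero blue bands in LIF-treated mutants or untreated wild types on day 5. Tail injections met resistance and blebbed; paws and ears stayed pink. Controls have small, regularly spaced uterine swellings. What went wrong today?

The dye almost certainly missed the vein. Resistance and a bleb mean it went under the skin, and a good injection turns ears and paws blue within a minute. The control swellings suggest implantation occurred, but today's missing bands say nothing about LIF rescue.

If the mutant uteri are still fresh, photograph any swellings, flush one horn for unattached blastocysts, and fix the other for histology and COX-2 staining.

Next time, warm the tail in 40°C water and inject 100 µl of 1% Chicago Sky Blue into a lateral vein with a 30 gauge needle. At any resistance, stop and retry nearer the base. Euthanize three minutes later, and only once the ears are blue. If tails remain difficult, use retro-orbital injection under anesthesia, provided your protocol covers it.

If rescue fails with good dye delivery and your mutants respond weakly to progesterone, they may become receptive late. Try LIF on day 5, collecting on day 6 alongside vehicle-treated mutants.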